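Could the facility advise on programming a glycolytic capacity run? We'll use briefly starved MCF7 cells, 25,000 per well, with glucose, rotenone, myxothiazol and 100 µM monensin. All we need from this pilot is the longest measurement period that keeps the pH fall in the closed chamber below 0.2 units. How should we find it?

Acidification pools every source of protons, which causes trouble when the sum is reported as one pathway's output. With your drugs, cells lacking sugar can show an apparent glycolytic capacity of roughly a sixth of the glucose figure, and that background may be in your wells too.

Your limit, though, is on the pH fall itself. A proton uses up the same allowance wherever it comes from, so apportioning the signal could not change the period you choose.

Use your ordinary glucose wells and cell-free blanks. Inject the drugs, record several three-minute measurements, and inspect the pH traces. Find the fastest well in the steepest cycle, lengthening the measurement if necessary, and set the period a little short of the time it takes to fall 0.2 units.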